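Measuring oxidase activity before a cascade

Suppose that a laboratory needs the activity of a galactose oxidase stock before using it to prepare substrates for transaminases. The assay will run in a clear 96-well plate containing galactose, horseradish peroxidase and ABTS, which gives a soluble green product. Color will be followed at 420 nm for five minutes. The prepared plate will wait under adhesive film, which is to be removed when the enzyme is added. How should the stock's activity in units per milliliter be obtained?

A hasty calculation would overstate the activity twofold by counting each colored molecule as one turnover. Each oxidation of galactose releases one hydrogen peroxide, which peroxidase uses to form two ABTS radicals.

Removing the film introduces no such error. The seal matters in transaminase assays with 2-(4-nitrophenyl)ethan-1-amine, where shaking the plate upside down collects a red precipitate on it. Those plates must be read through their original film, since replacing it discards signal. Oxidized ABTS remains dissolved, so the usual upright measurement is correct.

1. Prepare buffered galactose, ABTS and excess peroxidase, and bring the mixture to the assay temperature.
2. Make several dilutions of the oxidase. Allow three wells for each, along with blanks that receive buffer in place of oxidase.
3. Remove the film, add 10 µL of diluted enzyme to 190 µL of mixture, and mix briefly.
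4. Read the open plate at 420 nm every 15 seconds.
5. Fit the straight early portion of each trace and subtract the blank slope.
6. Divide the slope, in absorbance per minute, by 36 mM⁻¹ cm⁻¹, by the liquid path length in centimeters, and by two. This gives peroxide formation in mM per minute, numerically equal to units per milliliter in the well when one unit is 1 µmol per minute.
7. Multiply by 20 for dilution into the well, and then by the earlier dilution factor.

Determine the path length for the actual plate and volume, because 200 µL in a standard well is considerably less than 1 cm deep. Rates should also be proportional to the amount of oxidase, which indicates that the coupling reaction is keeping up. Average the dilutions that meet this condition, and use that value from the open, upright plate to dose the cascade.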